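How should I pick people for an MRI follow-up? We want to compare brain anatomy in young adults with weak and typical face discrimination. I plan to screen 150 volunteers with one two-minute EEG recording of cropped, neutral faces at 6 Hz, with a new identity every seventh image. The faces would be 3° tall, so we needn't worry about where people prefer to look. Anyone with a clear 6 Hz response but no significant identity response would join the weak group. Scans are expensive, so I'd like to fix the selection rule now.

Enlarge the faces to about 6.7–12° and confirm every failure before you book a scan. Your anatomical comparison depends on who enters the weak group, and the present screen would put ordinary observers in it.

At 3°, identity responses weaken enough that two minutes often won't reveal them. Fixation doesn't become irrelevant, either: most young adults are significant at some positions and not at others. Requiring a clear 6 Hz response offers no protection, because that response is almost always present anyway. Whether small faces make detail harder to extract or merely reduce the scalp signal is unsettled, but enlargement helps in both cases.

I would select people this way.

1. Screen at 6.7°, roughly where detection stops improving. That is a face 11.7 cm tall at one meter. Put fixation just below the nasion, which picks up most people's responses, although it isn't established as the best position.
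2. Pool the occipitotemporal electrodes in each person's amplitude spectrum. Sum identity harmonics one to nine, which are multiples of 6/7 Hz, but omit the seventh because it is the base frequency.
3. Calculate z as that sum minus the mean of the corresponding neighboring bins, divided by their standard deviation. Values above 1.64 show an identity response.
4. Record everyone who misses a second time with the same settings.
5. If they miss again, move fixation to each eye, the nose and the mouth, recording twice at each. Even with adequately sized faces, around a third of people miss at one or more of the five positions, so failure at one spot is poor evidence of a general weakness.

Budget for those extra EEG sessions, and invite into the weak group only those whose failures persist across repeats and positions with the larger faces.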